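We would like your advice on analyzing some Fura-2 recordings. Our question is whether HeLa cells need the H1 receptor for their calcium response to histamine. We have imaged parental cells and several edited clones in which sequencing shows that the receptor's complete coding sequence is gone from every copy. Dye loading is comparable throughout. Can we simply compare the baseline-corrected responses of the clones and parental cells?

A calcium signal that persists in a mutant shows independence from a gene only if that gene's function is really gone from the cell. Promoter mutations leave this uncertain, which is why they call for a true null alongside them. Your clones have no receptor coding sequence left, so that uncertainty does not arise.

Proceed as you proposed. Subtract the resting 340/380 ratio from each trace and compare clones with parental cells across independent experiments. Consistent loss of the response supports a need for H1, and anything left suggests another route.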